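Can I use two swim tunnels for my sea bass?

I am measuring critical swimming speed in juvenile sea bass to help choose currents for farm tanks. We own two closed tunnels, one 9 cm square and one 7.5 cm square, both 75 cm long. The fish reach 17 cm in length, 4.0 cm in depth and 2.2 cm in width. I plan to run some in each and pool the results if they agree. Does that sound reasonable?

A critical speed depends partly on how much of the tunnel the fish fills, and two tight tunnels can depress it about equally. Agreement would therefore say little about accuracy.

Your largest bass has a frontal area of π × 4.0 × 2.2 / 4 = 6.9 cm², occupying about 9% and 12% of your tunnels. Even the first, which passes the familiar 10% guideline, could read a fifth or so low. Water races around the body, and fish shift towards rapid beats and bursts although their tails clear the walls. Around four fifths of that error can survive the textbook solid-blocking correction.

Choose the side as √(frontal area / target fraction). As you need real velocities, use 0.02, which means 19 cm. If that is unaffordable, 12 cm keeps you just under 5%. Your length already exceeds the four body lengths needed.

The 5% figure is a cautious guess based on young carp. Make your cross-check against a 19 cm tunnel, calibrating both and matching fish size, increments and fatigue criteria.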